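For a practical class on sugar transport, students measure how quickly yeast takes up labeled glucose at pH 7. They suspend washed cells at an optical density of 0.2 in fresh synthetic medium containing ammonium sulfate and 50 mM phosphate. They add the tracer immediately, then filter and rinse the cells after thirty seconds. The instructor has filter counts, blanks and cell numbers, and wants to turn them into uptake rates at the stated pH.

Acid accumulation equals production per cell multiplied by cell density and time. Over days of growth on ammonium, that product becomes large, while strong neutral buffer can prolong lag. That is when 2.5 g/L each of ammonium sulfate and urea, with very dilute citrate-phosphate, helps.

Here the time is thirty seconds. A dilute suspension releases only micromolar amounts of acid into 50 mM buffer, and no growth is required. The medium can stay as it is. Subtract the blank, convert counts to moles using the tracer's specific activity, and divide by cell number and time to obtain uptake at pH 7.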